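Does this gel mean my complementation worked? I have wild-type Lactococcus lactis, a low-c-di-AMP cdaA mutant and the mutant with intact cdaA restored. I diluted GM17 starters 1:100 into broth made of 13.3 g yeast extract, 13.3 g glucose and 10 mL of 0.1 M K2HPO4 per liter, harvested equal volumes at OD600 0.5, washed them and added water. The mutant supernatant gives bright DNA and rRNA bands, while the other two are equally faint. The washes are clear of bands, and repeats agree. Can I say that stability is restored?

Yes, the straightforward reading is right.

Matching faint lanes can mislead when cells are harvested from GM17, heart infusion or broth with added NaCl. Those conditions can let a low-c-di-AMP strain survive water, so it resembles the wild type whether or not it has been repaired. Your final cultures, however, grew in unsalted glucose-yeast extract broth, with very little starter carried over. The bright mutant lane confirms that the defect is visible under your conditions. You have no reason to change the medium or redo the experiment.

Go ahead and show the three strains side by side on one gel at the same exposure. You harvested matching amounts of cells, and the clean washes argue against the complemented strain having burst early. Give the broth recipe and harvest density in the legend, and write that restoring cdaA reduced nucleic acid release in water to a level visually similar to the wild type. Keep that claim qualitative, because these bands do not establish a fold change or exclude a small remaining difference.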